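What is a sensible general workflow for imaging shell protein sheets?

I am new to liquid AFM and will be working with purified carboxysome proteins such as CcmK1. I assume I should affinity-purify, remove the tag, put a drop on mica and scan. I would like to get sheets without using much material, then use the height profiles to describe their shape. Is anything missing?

An AFM height map records protein that has both attached to the support and assembled there. Mica is negatively charged, and a cationic tag helps anchor protein to it, so removing the tag changes the experiment.

Synechocystis CcmK1 with a cationic C-terminal tag forms mosaics of dished patches. Without the tag, it fails to assemble under the same conditions. Adding magnesium and roughly eight times the protein brings sheets back, but they are flat. For other proteins, treat this as something to test. Tagged CcmK2, for instance, is essentially flat.

1. Retain a C-terminal histidine or short lysine tag, and check that the protein is soluble and intact. Move or omit a troublesome tag. An N-terminal one makes CcmK1 insoluble, and C-terminally tagged CcmK4 gets proteolyzed.
2. Make up 10 mM phosphate or MES with 300 mM NaCl at pH 6.5, leaving out magnesium. Extended mosaics need a phosphate or sulfonate.
3. Place 2 μL containing 50–100 ng on fresh mica and wait 15–30 minutes.
4. Scan without glutaraldehyde, which costs coverage. For CcmK1, look for hollows around 30 nm wide with 1–2 nm rims.
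5. Measure sections within individual scans, as the patches keep changing. Height alone won't show tethering, because flat tagged sheets can sit as low as untagged ones.
6. Before interpreting shape, run tagged and cleaved samples in one buffer at 60 and 500 ng, with and without 5 mM magnesium chloride.

Where both assemble under identical conditions and only the tagged sample curves, present both. Where load or magnesium flattens the tagged sample, say that shape depends on conditions. Where both assemble with unvarying shape, use either.

None of these outcomes reveals the native shape, which calls for untagged assemblies viewed off mica, perhaps by cryo-EM. For economical sheets on mica, start with the tag on.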